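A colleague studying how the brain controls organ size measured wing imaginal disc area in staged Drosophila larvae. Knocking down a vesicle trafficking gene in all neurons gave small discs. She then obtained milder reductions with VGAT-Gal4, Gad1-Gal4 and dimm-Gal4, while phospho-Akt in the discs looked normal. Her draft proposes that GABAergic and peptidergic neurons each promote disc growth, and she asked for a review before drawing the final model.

Find out what the insulin-producing cells (IPCs) contribute before naming either class. These growth regulators, seven per brain hemisphere, lie within both dimm-Gal4 and the commonly used VGAT-Gal4, but outside Gad1-Gal4. Moreover, the two supposedly GABAergic lines mark different larval populations that only partly stain for GABA. The VGAT and dimm results could thus share one cause while the Gad1 result has another.

The phospho-Akt result does not settle this, as IPCs seem to have insulin-independent effects on size. Nor would standard Gal80 controls help, since pan-neuronal Gal80 should suppress an IPC effect and tsh-Gal80 should spare it, just as for other brain neurons.

1. Cross all three drivers to a reporter and stain for Ilp2 and GABA. Include the stage when discs first fall behind.
2. Run Ilp2-Gal4 knockdown beside the others, scoring males and females separately. Small discs would implicate IPCs, though this driver also weakly marks some nerve cord neurons.
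3. For every driver that labels IPCs, combine driver, UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Measure knockdowns against matched controls with and without this subtraction. Fully restored discs point to IPCs, partly restored discs suggest several sites, and equally small discs point to other cells.
4. Check that IPCs regain the protein or lose the reporter. Allow for incomplete protection in roughly a fifth of larvae, which could masquerade as a second site. Using subtraction with these broad drivers goes beyond its demonstrated use with Ilp2-Gal4, so this check is essential.
5. If Ilp2-Gal4 and Gad1-Gal4 each shrink discs modestly, combine them. A larger reduction nearing the pan-neuronal one supports additive contributions.

This gene may turn out not to act in IPCs. Even then, other GABA-negative neurons remain candidates, so the draft should say "required in Gad1-Gal4-expressing cells" until an intersectional experiment, verified by GABA staining, supports more.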